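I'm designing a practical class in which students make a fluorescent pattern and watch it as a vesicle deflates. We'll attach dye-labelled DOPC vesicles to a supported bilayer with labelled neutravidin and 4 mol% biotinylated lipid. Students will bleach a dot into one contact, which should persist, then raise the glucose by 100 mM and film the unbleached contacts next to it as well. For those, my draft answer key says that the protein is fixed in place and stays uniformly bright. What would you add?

Change the key to predict dark holes with an unchanged total of neutravidin fluorescence. A lasting bleached dot shows that the protein barely moves at rest, yet the blisters opened by the shock still shove it into the surrounding contact.

Have students match the earliest holes to blisters in the lipid image, then total the neutravidin intensity over each adhered area, removing background and correcting for bleaching against an unshocked dish. Bright blisters or a shrinking total should send them looking for bond breakage or anchor pull-out. For dark blisters and a constant total, give full marks for concluding that the linkers were displaced.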